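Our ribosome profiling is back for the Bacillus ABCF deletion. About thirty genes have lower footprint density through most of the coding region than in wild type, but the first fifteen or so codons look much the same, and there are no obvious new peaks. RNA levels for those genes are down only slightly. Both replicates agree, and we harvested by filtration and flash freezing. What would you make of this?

My best guess is that ribosomes initiate normally on these genes but are lost early in elongation without the ABCF. Reduced initiation or less mRNA should lower the first fifteen codons too. The missing peaks don't exclude an elongation problem, because ribosomes that drop off or are rescued quickly leave little signal. The slight RNA decrease could follow from poorer ribosome protection.

There are two alternatives worth considering:

- Ribosomes may stall, but your library missed them. Collided disomes and unusually short footprints are lost with narrow size selection, so check which lengths you kept.
- Initiation may really be lower, with the early signal propped up by initiation during harvest or in the lysate. This is more likely if that signal is mostly a start-codon peak.

I'd first plot the mutant to wild-type ratio along each gene, excluding the start peak, against expression-matched controls. A step down followed by a plateau supports early loss and locates it. Then align the genes at that step and inspect the preceding residues for charged runs or prolines. Check whether the genes cluster in operons or share a regulator, too.

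At the bench, take three strong candidates and fuse their first 30 or so codons to a reporter with a common promoter and ribosome binding site. Compare wild type, deletion and complemented strains. If the defect transfers, test synonymous recoding against substitutions in the suspect residues to separate mRNA from peptide effects. If it doesn't, try the native leader, since dependence there would point to initiation or leader regulation.

For mechanism, translate the same constructs in vitro with and without the ABCF, ideally using Bacillus ribosomes, and look for peptidyl-tRNA on a neutral Bis-Tris gel with an RNase-treated control. Pellet the ribosomes first, because dropped-off peptidyl-tRNA stays in the supernatant while stalled material pellets. Until then, I'd describe this as reduced downstream occupancy consistent with early ribosome loss.

If you map the sites by toeprinting, ribosomes that fall off will leave no band there either. Alongside buffer and active protein, try an ATPase-deficient EQ2 mutant (both Walker B glutamates changed to glutamine). For E. coli EttA, this mutant can hold ribosomes at the motif as well as at the start codon. Your protein may differ, so trust an internal band only if substituting the suspect residues removes it.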